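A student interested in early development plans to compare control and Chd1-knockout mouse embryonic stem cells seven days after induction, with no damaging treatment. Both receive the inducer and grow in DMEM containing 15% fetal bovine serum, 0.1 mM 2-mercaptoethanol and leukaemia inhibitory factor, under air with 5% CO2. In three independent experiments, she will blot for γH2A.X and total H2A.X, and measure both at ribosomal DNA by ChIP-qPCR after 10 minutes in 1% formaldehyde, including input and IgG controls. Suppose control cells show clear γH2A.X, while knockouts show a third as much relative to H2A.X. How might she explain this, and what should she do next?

Embryonic stem cells divide roughly every 12 hours, spend over half their cycle replicating DNA and transcribe intensely, so γH2A.X is expected without damaging treatment. Chd1 supports that transcription, including ribosomal RNA synthesis. Seven days allows roughly ten or more divisions, enough to dilute existing Chd1 about a thousandfold, but also enough for secondary effects on growth.

Culture itself might generate the signal, since incubator oxygen is about 19%, against roughly 2–8% in the reproductive tract. However, both genotypes share these conditions, oxidation mainly produces base lesions and single-strand breaks that are repaired within minutes to hours, and early embryos also carry γH2A.X. Culture may shift the baseline, but is unlikely to create a threefold dependence on Chd1.

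Slower cycling could also lower the mark. Even if all signal came from replicating cells, the S-phase fraction would have to fall from roughly 60% to 20%. That would be a conspicuous change, so modest slowing could explain only part of the result.

The two assays also operate on different scales. A few hundred ribosomal repeats of about 45 kb make up well under 1% of the genome. They would need enrichment of a hundredfold or more to account for the loss on a blot, so a global decrease probably extends beyond ribosomal DNA.

The reasonable explanation is that Chd1 sustains basal H2A.X phosphorylation, either by supporting the transcription and replication that provoke it or by helping kinases signal in chromatin. Less γH2A.X therefore need not mean fewer breaks. She should next measure breaks by neutral comet assay or end labelling at ribosomal DNA, alongside nascent ribosomal RNA, EdU incorporation and ATM activation, and confirm rescue with Chd1. Fewer breaks with less transcription would favour reduced endogenous stress, whereas unchanged or increased breaks would favour defective signalling.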